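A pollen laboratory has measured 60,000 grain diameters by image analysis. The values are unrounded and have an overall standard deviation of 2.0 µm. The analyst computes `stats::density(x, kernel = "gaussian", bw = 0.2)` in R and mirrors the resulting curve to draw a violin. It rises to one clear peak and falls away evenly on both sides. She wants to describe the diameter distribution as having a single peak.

Compare the smoothing actually applied with the spread of the data. In `stats::density`, `bw` is the kernel's standard deviation, so here h = 0.2 µm.

To see what that implies, suppose grains come equally from two Gaussian groups, each with spread σ, whose means differ by d. Their mixture has two peaks when d > 2σ. Gaussian smoothing adds h² to each group's variance, so the drawn curve has two peaks when d > 2√(σ² + h²). Real modes are erased only between these limits. That window can matter with default `vioplot`, which may merge groups about 2.5σ apart even in huge samples.

The mixture's total variance is σ² + d²/4. At the boundary d = 2σ, a total of 4 µm² gives σ² = 2 µm². The ratio of the two limits is then √(1 + 0.04/2), or about 1.01.

Her smoothing moves the boundary by only 1%, so it cannot be hiding an appreciable valley. She can read the curve as usual and report a single peak, giving the bandwidth in the caption.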